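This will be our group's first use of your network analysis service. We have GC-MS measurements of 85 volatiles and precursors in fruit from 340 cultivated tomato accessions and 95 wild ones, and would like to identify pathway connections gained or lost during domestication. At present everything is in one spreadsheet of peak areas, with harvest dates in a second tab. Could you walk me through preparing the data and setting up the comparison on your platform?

Start with one row per accession and one column per compound, joining wild or cultivated status, harvest date and GC-MS batch by sample ID. Normalize to internal standard and sample mass, log transform, and adjust for date and batch, checking that neither coincides with group. Analyze compounds largely undetected in either group separately, and impute the remaining nondetects.

I can't see the platform's upload requirements here, but the comparison to set up is a shrinkage partial correlation network per group, comparing how often each edge is selected across resamples. For gains, bootstrap both groups at full size, since downsampling can hide real cultivated connections. For losses, compare wild bootstraps with repeated draws of 95 cultivated accessions without replacement. This split is less certain for partial correlations than for causal networks, so check it by simulation. Extra power can still masquerade as gained connections, so test differences with at least 1,000 label permutations, preserving group sizes, and false discovery correction.

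Adjust for species or population structure too, since mixed ancestry can create spurious links.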